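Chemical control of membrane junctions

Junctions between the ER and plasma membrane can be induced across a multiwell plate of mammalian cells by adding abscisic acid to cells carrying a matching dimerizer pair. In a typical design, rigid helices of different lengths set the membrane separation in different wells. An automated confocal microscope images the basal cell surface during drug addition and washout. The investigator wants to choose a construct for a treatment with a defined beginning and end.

These time courses arise from whole patches of tethers assembling and dispersing, so dimerizer chemistry alone does not set their pace. Longer rigid spacers yield earlier, larger contacts that disappear more slowly and less completely, contrary to effective-concentration arguments. Greater reach may engage more tethers, although this is unproven.

Match expression and dose, then fit washout area as an exponential plus a free plateau. Compare half-times and the fraction of induced area remaining. For the cleanest ending, choose the shortest spacer that admits the proteins of interest. Flexible linkers need their own testing.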